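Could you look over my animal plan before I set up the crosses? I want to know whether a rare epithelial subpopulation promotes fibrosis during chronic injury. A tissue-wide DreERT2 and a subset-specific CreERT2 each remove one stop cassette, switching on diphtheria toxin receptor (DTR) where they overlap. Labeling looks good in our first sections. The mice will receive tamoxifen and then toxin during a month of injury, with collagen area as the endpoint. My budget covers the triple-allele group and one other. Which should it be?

Make your second group littermates carrying the tissue-wide Dre and the DTR allele, without Cre, and give them exactly the same tamoxifen, toxin and injury.

Dre leaves the whole recombined lineage relying on one stop. Even slight leak could then let repeated toxin doses cause fibrosis. The tempting Cre/DTR control escapes that injury, so comparing against it could understate a benefit or suggest harm where there is none.

Before the main experiment, run the full schedule in uninjured, tamoxifen-treated Dre/DTR mice, with and without toxin. Measure tissue injury markers, cell death and collagen. This check matters because the evidence is limited, the leak mechanism is unproven, and clean labeling cannot exclude traces of receptor.

Then use the shortest course that clears the subset with little background damage. Recheck before exceeding four weeks, and switch systems if background rivals your expected effect. Map where the collagen lies as well as its total area.

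When you publish, state that this control leaves the Cre knock-in and its recombinase effects unmatched.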